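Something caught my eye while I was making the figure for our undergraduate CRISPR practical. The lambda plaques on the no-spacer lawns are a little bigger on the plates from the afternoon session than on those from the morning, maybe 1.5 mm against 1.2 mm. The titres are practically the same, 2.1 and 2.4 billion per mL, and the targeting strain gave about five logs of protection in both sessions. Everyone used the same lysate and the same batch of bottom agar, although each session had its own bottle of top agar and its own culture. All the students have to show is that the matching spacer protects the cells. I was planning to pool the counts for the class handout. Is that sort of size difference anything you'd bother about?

No, I wouldn't bother about it, and pooling the counts is fine. Plaque size shifts that much with small differences in top agar, lawn density or incubation time, and each session had its own bottle and culture. Slightly softer agar or a thinner afternoon lawn would be enough.

What the students are measuring is plaque number, and titres of 2.1 and 2.4 billion per mL agree within ordinary counting and pipetting error. Both sessions also gave about five logs of protection, so the conclusion is the same either way.

For the figure, take the targeting and no-spacer plates from the same session so that the lawns match, and go ahead with the handout.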